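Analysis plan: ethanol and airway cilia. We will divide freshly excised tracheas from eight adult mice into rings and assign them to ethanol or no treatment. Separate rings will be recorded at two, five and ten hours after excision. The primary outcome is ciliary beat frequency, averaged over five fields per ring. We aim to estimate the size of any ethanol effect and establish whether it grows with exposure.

**Conditions.** From dissection onward, rings will stay in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C, without added CO₂. This supports beating for twelve hours with no added calcium, magnesium or buffer. Omitting glucose would cause slowing that could be blamed on ethanol.

**Primary contrast.** For each mouse and hour, we will subtract untreated frequency from ethanol frequency, then report the mean difference and its confidence interval across mice. We will not test change from baseline, because untreated tissue in this bath accelerates by roughly a third over a long session. A flat ethanol curve could therefore conceal inhibition.

**Tissue checks.** Frequency will come from one-second clips at 300 frames per second. Ten-second clips at 30 frames per second will supply beating-cell counts and 1 µm bead tracks, since normal frequency can coexist with failed transport.

**Pilot.** Support for the recipe is thin and concerns frequency alone. We will first measure ten-hour drift, flow, viability and pH alongside L-15 containing 10% fetal bovine serum.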